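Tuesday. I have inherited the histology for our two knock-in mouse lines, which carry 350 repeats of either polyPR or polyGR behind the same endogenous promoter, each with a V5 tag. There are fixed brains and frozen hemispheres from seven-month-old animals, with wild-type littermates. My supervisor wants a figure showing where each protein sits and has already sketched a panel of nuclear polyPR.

That sketch reflects short, overexpressed polyPR. Mine may look wild type even if polyGR stains beautifully, and anti-PR could fail alongside anti-V5 because both need accessible epitope.

I'll establish expression first, using quantitative RT-PCR from a shared upstream exon junction into V5. Then I'll sonicate frozen tissue in RIPA with 2% SDS and run a PR sandwich immunoassay against wild-type and polyGR controls. The precedent is thin, so I'll still pilot both stains. If lysate is positive and sections are blank, my legend will say "expressed, localization unknown."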